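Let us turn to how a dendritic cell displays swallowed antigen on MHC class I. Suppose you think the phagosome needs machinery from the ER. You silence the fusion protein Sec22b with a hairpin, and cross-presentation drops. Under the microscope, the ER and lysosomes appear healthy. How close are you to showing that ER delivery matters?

You still have a compartment to check. That hairpin can almost erase storage endosomes, marked by the aminopeptidase IRAP and syntaxin 6, while sparing your other stains. Removing IRAP is enough to hasten phagosome maturation and weaken cross-presentation. So stain both markers alongside Sec22b, image controls identically, and plot their intensities against the Sec22b left in each cell. If they decline together, you have a competing explanation. If both stay normal, it is unlikely. This warning rests on one hairpin in mouse cells, with causation unproven, so confirm by rescue or knockout.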